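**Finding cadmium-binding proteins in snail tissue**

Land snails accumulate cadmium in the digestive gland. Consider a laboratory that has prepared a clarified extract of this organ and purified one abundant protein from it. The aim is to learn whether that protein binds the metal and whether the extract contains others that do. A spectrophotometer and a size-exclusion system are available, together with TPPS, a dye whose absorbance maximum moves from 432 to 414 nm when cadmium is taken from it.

The essential addition to the dye mixture is 0.1% SDS. In buffer alone, proteins can associate with metal-free TPPS, probably through its sulfonate groups, and displace its band toward the red. Even a partial shift across the 18 nm gap weakens the 414 nm signal, and a larger one can conceal binding altogether. Extra protein tends to aggravate the error. SDS suppresses the association, so any negative obtained without it must be repeated.

Begin with 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate. Introduce the SDS when the 432 nm band is established.

Next, measure the interference in four cadmium-free cuvettes containing dye, dye with protein, dye with SDS, and all three together. Try 0.1% first, as lower levels may suppress the shift less well. The working concentration is the lowest that maintains a 414 nm peak at the largest protein load.

Assay the purified protein at roughly 0.05 mg/mL with the same final reagent concentrations. Record 400–450 nm and compare with a protein-free blank. Growth at 414 nm accompanied by decline at 432 nm indicates binding. Include 0.1 mg/mL lysozyme as a nonbinder, and confirm that EDTA generates the free-dye peak in the snail protein's presence. EDTA by itself cannot reveal masking.

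Fractionate the extract without detergent and feed reagent into the column outflow, following protein at 225 nm and dye release at 414 nm. Since the combined stream has less SDS and possibly a different pH, test dye recovery and complex stability at the actual flow ratio. Reserve a reagent-free run for collection.

These conditions rest on few samples, and retention of native folding has not been shown. Detergent-sensitive, weak or slow binders can be overlooked, as can scarce sites filled by surplus cadmium. Results are qualitative, so positives and consequential negatives need confirmation without dye or SDS, for example by isothermal titration calorimetry.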